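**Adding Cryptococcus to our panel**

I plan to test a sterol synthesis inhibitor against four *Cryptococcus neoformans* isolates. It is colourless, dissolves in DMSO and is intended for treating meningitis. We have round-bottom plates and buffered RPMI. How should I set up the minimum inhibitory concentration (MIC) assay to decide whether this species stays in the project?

**Best answer**

You could end up rejecting something meant for the body on the strength of one artificial condition. Weaknesses often stay hidden until the surroundings put pressure on them. A mutant DNA repair protein that fails in cells, for instance, can work normally in a tube until the salt rises modestly, possibly because low salt steadies its weakened contacts.

Your forgiving condition may be room air. Tissue contains about 5% CO2, which makes *C. neoformans* more susceptible to triazoles and can reveal activity in a seemingly inert inhibitor of unsaturated fatty acid synthesis. Air could therefore undersell your compound too, although its shift has to be measured.

Inoculate two dilution plates from one suspension, omitting serum and Tween 80. Use gas-permeable covers, and incubate for 72 hours at 35°C, one in air and one in 5% CO2. Check control growth in each, then divide the air MIC by the CO2 MIC. Trust a reproducible shift of fourfold or more, and deprioritize the species if both plates are negative.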